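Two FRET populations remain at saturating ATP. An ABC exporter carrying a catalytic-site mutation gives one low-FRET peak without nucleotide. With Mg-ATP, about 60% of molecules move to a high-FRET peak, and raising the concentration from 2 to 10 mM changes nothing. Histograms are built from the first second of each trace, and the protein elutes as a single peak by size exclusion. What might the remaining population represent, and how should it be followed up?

My best bet is that much of the remaining 40% cannot close, because it was damaged during purification, labeling or immobilization. Inactive transporter can still give a single SEC peak. However, the plateau only shows that ATP binding is saturated, and one second is too short to distinguish stuck molecules from slowly exchanging ones.

Start by recording for several minutes with lower laser power or time-lapse illumination, ideally following the same molecules through ATP addition, a long washout and a second addition. That helps separate these possibilities:

1. An inactive fraction would stay low through both additions. Compare ATPase activity before and after labeling in the equivalent catalytically active construct, and measure freely diffusing molecules to test for surface effects. Depending on the result, change the labeling sites or tether, or move to nanodiscs.
2. Closure may be slow, in which case the high-FRET fraction will grow with time. Compare 1, 10 and 30 minutes in ATP, and try preincubating at 30 to 37 °C if the protein tolerates it.
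3. There may be a real equilibrium between ATP-bound open and closed states, or slow cycling through residual hydrolysis. A catalytic mutation need not lock the transporter closed, because the dimer can separate without hydrolysis, after seconds or many minutes depending on the protein. Individual molecules would then switch both ways, with dwell times that reproduce the 60:40 split. Add transport substrate to see whether it shifts the balance, and an ATP regeneration system to test for a contribution from ADP.
4. Some molecules may have dyes that cannot report closure, for example on an off-target cysteine. Keep only traces with one donor and one acceptor, and confirm the acceptor by direct excitation, since donor-only molecules can hide in a low-FRET peak.

Before collecting anything new, overlay the residual peak on the apo peak. A shift suggests a distinct nucleotide-bound conformation, although an exact match is inconclusive. If the same molecules never respond and their share varies between preparations, report that fraction and analyze the responders separately.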